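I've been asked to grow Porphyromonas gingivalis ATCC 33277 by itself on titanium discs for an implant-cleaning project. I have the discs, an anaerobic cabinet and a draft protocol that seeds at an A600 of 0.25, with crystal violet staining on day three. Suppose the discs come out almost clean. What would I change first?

I'd be tempted to add cells, but on Thermanox, heavier seeding of this strain alone can shrink or prevent the biofilm, whereas 0.01 stains clearly by day three despite daily partial feeding. That isn't established for titanium, so I need a direct check. I'll split one culture across replicate discs at final densities of 0.01 and 0.25, feed and rinse them alike, stain on day three and subtract a medium-only disc. If the 0.25 discs are clearly paler, my first move will be down to 0.01.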